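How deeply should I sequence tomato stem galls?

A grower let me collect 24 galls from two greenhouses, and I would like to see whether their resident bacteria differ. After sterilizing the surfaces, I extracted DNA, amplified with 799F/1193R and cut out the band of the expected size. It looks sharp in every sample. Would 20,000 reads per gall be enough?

Best answer: Run a sequencing pilot on about three of those bands before choosing a depth. Chloroplast products are about as long as bacterial ones, so a sharp band proves little. Your primers and gel cut can clear nearly all host reads from poplar or olive, yet leave upwards of 90% in tomato galls. Labs differ for reasons that are untested, so measure f, your bacterial reads divided by total reads.

If f is low, see which organelles account for the rest and design blockers against their rRNA genes. These are oligos identical to your cultivar's sequence, dissimilar to bacteria, and capped with a 3′ C3 spacer so polymerase cannot extend them. Aim for a melting temperature above the primers' and add them during the first PCR, adjusting from a five- to tenfold excess. Keep cutting the band. Wheat leaves can get by with mitochondrial blocking alone, but galls may need both organelles blocked, which can increase f around twentyfold.

Resequence the same extracts with a blank, and compare them with the unblocked libraries at equal depth, as modest bias is possible. Then divide your rarefaction plateau by the lowest f. For example, 10,000 bacterial reads at f = 0.1 requires 100,000 filtered reads per gall.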